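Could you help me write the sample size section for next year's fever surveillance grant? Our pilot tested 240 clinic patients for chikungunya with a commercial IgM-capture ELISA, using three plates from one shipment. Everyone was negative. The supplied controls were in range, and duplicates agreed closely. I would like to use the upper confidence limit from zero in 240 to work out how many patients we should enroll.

Verify that zero before planning around it. Some kits use biotinylated IgM for their positive and cutoff controls. It binds the plate and streptavidin-enzyme directly, so it passes even when failed antigen or detection antibody makes every patient read negative.

Retest the pilot sera with an independently confirmed, weakly positive chikungunya IgM serum and a negative serum in each run. Accept negatives only where that known positive reads positive. If it fails, use a working lot or a reference laboratory. Then calculate enrollment from the verified count, since a failed assay gives zero at any prevalence.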